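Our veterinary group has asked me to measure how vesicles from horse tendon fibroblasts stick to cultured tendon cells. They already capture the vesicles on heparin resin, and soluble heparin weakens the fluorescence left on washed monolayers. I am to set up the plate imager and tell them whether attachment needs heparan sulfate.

I need room for the signal to climb. Despite heparin blocking, native heparan sulfate can hinder attachment, and removing it can boost fibroblast vesicle binding around 2- to 2.5-fold. I'll treat cells and vesicles separately with heparinases I and III, verify removal, and compare binding at 4°C against mocks at equal particle counts. I'll choose exposure using a digested well, keeping 0.1 to 5 times control linear, since control-based settings could clip an increase. A rise would suggest a barrier. Findings vary between labs, so I must check the direction in horse cells.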